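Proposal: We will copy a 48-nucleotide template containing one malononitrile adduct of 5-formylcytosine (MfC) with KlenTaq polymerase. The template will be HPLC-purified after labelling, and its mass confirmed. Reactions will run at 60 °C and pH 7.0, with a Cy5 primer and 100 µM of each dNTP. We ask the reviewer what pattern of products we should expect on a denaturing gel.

Review: Incomplete labelling is the obvious concern, but your purification and mass check cover it. I am more interested in the fact that one position can take either of two partners. When a reaction branches, the branches need not continue equally well, and the final yield depends on how much material enters the slower one.

MfC is usually described as reading as T, yet KlenTaq at pH 7.0 prefers A over G by only about 1.7-fold. Equal concentrations should give about 60% A and 40% G. With the related Thermo Sequenase at this pH, it is A insertion that causes pausing. I therefore suspect that you will see truncated products around the adduct alongside the full-length band, and might wrongly take them for an unavoidable block. How strongly KlenTaq pauses needs checking, since insertion figures don't tell us that.

Please run your mix beside one containing 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, which should bring A insertion down to about 30%. Give both two hours, without terminators, and compare stalled with full-length product. If KlenTaq behaves like its relative, the dGTP-rich lane should be cleaner, and you should adopt that mix.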